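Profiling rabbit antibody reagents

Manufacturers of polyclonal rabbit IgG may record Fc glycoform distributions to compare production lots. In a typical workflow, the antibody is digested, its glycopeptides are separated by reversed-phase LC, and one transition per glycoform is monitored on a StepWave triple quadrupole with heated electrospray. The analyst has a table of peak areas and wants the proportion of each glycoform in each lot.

Conventional tuning matches heat and gas to the LC flow, then reduces cone voltage and source offset to prevent fragmentation. Its flaw is that the heat and gas may themselves be responsible. Sialylated species then read low and smaller species high at every cone setting, and the unchanging profile is mistaken for an undamaged one.

Sound tuning requires a direct index, F = D/(D + P). Here P is the area of a sialylated parent, and D is the area, at the same retention time, of the species missing one sialic acid. Any naturally occurring smaller species must elute elsewhere, or a pure standard must be used.

The analyst varies desolvation temperature, desolvation gas flow and capillary voltage in one factorial experiment with replicated center points. At about 0.15 mL/min, a reasonable center is 400 °C, 400 L/h and 3 kV. The first two factors tend to dominate. The working region combines minimal F with adequate parent signal.

This behavior is documented for only one instrument model and backbone. Cone and offset should therefore be set for sensitivity only after F proves indifferent to them, particularly with short tryptic glycopeptides.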